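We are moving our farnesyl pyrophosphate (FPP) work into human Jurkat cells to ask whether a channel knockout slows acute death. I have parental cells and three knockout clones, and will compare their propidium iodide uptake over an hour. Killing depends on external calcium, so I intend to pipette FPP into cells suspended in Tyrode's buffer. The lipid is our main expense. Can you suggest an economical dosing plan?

The calcium that FPP needs for killing can also precipitate it, so uptake curves in Tyrode's probably reflect only part of the lipid you paid for. Let the cells encounter FPP before any calcium enters the well.

After two calcium-free PBS washes, load each well with 100,000 cells in 80 µL of 0.9% NaCl containing 2.5 µg/mL propidium iodide. Take a starting reading and mix in 20 µL of 5× FPP in saline. Hold every clone for an identical 10 minutes, then trigger death with 2 µL of 100 mM CaCl₂. Mix, read twice a minute for an hour, and report fold change from the start. Include controls lacking either FPP or calcium.

For P815 cells this format needs roughly three- to sixfold less lipid, but Jurkat cells need their own titration. Try small steps from 6 to 30 µg/mL, then compare clones at the lowest dose that reliably kills parental cells. Buffer composition could explain some of the benefit, so also run parental cells in saline with calcium added first.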